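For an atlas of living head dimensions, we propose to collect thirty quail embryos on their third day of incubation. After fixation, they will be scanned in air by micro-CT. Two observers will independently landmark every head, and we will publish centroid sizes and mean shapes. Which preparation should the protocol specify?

Reviewer's comments: Subjective landmarking would worry most readers, but your duplicate observers will expose it. Both, however, will see only treated specimens, and solutions can reshape delicate material before anyone measures it. Even fixed nuclei contract when suddenly acidified for imaging, an effect still unexplained. If your fixative contracts these heads, the whole atlas will run small.

Bouin's can leave embryonic mouse heads 26–27% smaller linearly, exceeding the traditional 10–20%, so fresh size is roughly fixed size divided by 0.735. Formaldehyde–glutaraldehyde takes only about 2–8%. Agreement between labs is imperfect, and quail need testing.

1. Pilot overnight 4% formaldehyde with 5% glutaraldehyde, plus an hour in iodinated contrast.
2. Take matching submerged photographs of fresh, fixed and scanned heads.
3. Divide atlas sizes by the final-to-fresh size ratio.
4. Assess shape separately, because heads can warp in air while barely changing size.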